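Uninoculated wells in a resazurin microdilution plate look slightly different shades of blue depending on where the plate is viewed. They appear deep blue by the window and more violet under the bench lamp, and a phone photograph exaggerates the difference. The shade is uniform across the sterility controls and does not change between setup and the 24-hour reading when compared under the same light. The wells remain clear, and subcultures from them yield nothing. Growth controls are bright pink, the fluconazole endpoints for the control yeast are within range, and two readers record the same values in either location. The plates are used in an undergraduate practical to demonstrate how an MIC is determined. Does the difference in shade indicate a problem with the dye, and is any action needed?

No, the dye is fine, and you can carry on using the plates as they are.

Resazurin absorbs strongly in the orange part of the spectrum but lets through both blue and some deep red, so its apparent color depends on the light falling on it. Daylight is rich in blue and makes the wells look deep blue, while a warmer bench lamp supplies proportionally more red and shifts them toward violet. A phone adds its own white balance and color processing, which can easily exaggerate the effect.

Real reduction of the dye, whether from contamination or deterioration, would show as a shift toward purple or pink under the same light. Your sterility controls are uniform, unchanged at 24 hours, clear and negative on subculture. The bright pink growth controls, in-range fluconazole endpoints and agreement between readers in both locations confirm that the assay is working.

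For the practical, simply have students read the plate on a white background and compare each well with the sterility and growth controls on that plate, rather than with a picture in the handout. If they take photographs, ask them to keep both controls in the frame and record the MIC from the plate itself. A line such as "Negative wells may look blue or violet depending on the lighting, so compare them with the sterility control" should head off most questions.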